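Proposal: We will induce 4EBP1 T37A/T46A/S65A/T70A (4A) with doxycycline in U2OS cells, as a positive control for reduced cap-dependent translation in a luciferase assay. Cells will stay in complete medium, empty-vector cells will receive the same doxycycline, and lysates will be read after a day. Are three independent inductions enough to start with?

Review: Doxycycline might itself affect translation, but the empty-vector cells cover that.

You are relying on a few substitutions to escape a regulator. Such mutants often remain partly regulated, which misleads when their output is taken as fixed or maximal. In 4EBP1–eIF4E puncta reporters, 4A can still gain puncta when mTORC1 is inhibited. Labs differ on this, so anyone wanting an always-on control there should check it with Torin1, and may need every serine and threonine changed to alanine.

Your readout, however, is translation, and you need only a decrease. Inhibiting cap-dependent translation is the established use of 4A, and it doesn't require complete independence from mTORC1. Keep the construct, run three inductions on separate days, and compare each with its own empty-vector culture.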